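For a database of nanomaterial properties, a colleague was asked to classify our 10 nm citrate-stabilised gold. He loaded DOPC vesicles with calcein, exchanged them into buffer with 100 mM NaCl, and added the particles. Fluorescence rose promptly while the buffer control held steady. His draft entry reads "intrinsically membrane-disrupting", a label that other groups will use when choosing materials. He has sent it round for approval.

Hold the entry until the assay has been repeated with sucrose in place of NaCl. The word "intrinsically" claims that gold is sufficient, but every leaking sample also contained salt. This kind of gold can cause rapid release in saline and almost none in low salt. His steady control cannot detect that dependence, because it lacks one of the two necessary ingredients.

1. Load one vesicle batch with 50 mM calcein in 3 mM citrate, and remove free dye by size exclusion into buffered sucrose.
2. Make sucrose and NaCl media with the same buffer and pH, each matched to the measured internal osmolarity. Equal molar concentrations will not match, because NaCl dissociates.
3. Follow fluorescence with and without gold in both media at one particle-to-lipid ratio. This comparison decides the label.
4. Repeat with neither osmolyte to check that sucrose is not protecting the membrane. Include a gold-free blank, since osmotic imbalance can itself release dye.
5. Lyse with Triton and compute percentage release as 100 × (F − Fblank)/(FTriton − Fblank), with each medium's own blank. Check whether the gold quenches free calcein.
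6. Assess binding and aggregation in each medium by electron microscopy, light scattering and the plasmon absorption peak.

If release requires NaCl, the entry should read "causes salt-dependent leakage of DOPC vesicles". That still matters to anyone working at physiological salt levels. If release also occurs in sucrose, he can state that added salt is not required. If he cannot repeat the work, he must limit the entry to the buffer he tested.

He should also avoid "inert in low salt", because gold can bind and deform a membrane that stays sealed. The mechanism field should remain empty, as neither bilayer stiffening by ions nor particle aggregation is established as the cause. Any claim about cells would need separate tests.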